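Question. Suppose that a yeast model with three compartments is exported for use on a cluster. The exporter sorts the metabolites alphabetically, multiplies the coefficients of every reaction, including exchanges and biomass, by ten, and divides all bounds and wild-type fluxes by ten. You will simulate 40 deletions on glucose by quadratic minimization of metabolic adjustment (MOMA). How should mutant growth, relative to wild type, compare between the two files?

Model answer. MOMA adds up changes in quantities whose size depends on notation. When some terms of such a sum are rescaled more than others, their weights change and the minimum can move. Rewriting just a few reactions can therefore redirect the predicted flow and even reverse a lethality call. Minimizing changes in metabolite turnover removes that dependence, since coefficient times flux stays constant.

For the files to disagree, however, the relative weights must differ. Here every flux is divided by ten, so every squared difference is divided by one hundred. All candidate states keep their ranking, and the same physical state wins. The factor in the biomass flux cancels between mutant and wild type.

Run MOMA on the exported file as planned, and expect the same relative growth for all 40 deletions.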